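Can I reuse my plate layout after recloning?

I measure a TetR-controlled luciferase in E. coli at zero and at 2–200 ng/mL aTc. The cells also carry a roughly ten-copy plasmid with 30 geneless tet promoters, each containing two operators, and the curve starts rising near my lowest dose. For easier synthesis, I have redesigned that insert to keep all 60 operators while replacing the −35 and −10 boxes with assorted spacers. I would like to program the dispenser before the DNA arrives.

Extend your dilutions downward before anything else. Removing the promoter elements should make your insert a stronger TetR sink, even though it still has 60 operators. Expect an earlier rise, brighter uninduced wells and reduced fold induction. Your current layout could put the whole transition between zero and the first dose.

Try twofold steps down to about 0.03 ng/mL, keeping zero and saturation. That is only a scouting range, because the size of the shift cannot be calculated from site count. The cause is also unsettled, though transcription initiation at the old promoters may have hindered TetR binding.

Put the old insert, new insert and empty vector on one plate. Fit light per cell density as f(I) = αk + kIⁿ/(Kⁿ + Iⁿ), with aTc concentration I, baseline αk, amplitude k, half-maximal dose K and steepness n.

If the new strain is bright and nearly flat, report no K, and suspect too much sequestration before blaming the cloning. To recover your original curve, try 15, 30 and 45 bare operators, each array followed by a terminator.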